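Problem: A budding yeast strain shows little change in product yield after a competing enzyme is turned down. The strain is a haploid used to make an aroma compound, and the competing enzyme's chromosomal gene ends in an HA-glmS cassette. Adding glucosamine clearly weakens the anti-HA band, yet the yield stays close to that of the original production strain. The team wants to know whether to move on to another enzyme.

The usual check compares treated and untreated HA signals, which assumes that the edited strain starts with a normal amount of enzyme. Adding the cassette can change that amount. If it quadrupled expression, removing three quarters would simply return the enzyme to its original level, and an ordinary yield would be unsurprising.

1. Culture the original strain and independent edited clones with and without glucosamine, using at least three biological replicates harvested at the same growth phase.
2. Measure yield, and quantify the enzyme by targeted mass spectrometry of peptides shared by both strains.
3. From normalised abundances, calculate B = untreated edited / untreated original and r = treated edited / untreated edited. The fraction of the original level left is W = B × r.
4. Confirm that glucosamine leaves the original strain's enzyme level, growth and yield unchanged.

If W is near one, try stronger depletion before abandoning this enzyme. Evidence on how often insertion shifts expression, and in which direction, is thin, so measure B for each locus.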